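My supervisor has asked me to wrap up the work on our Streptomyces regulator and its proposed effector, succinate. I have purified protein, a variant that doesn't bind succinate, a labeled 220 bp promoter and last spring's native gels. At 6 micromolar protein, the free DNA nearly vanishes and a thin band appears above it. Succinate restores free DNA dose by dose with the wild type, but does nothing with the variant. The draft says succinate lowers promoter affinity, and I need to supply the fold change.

A thin band seems too little to explain all that vanished DNA. The rest could be precipitated with protein, and succinate could be keeping it dissolved. If I count everything that isn't free as bound, I could calculate a large affinity loss where there is almost none. The variant doesn't protect me, since either mechanism needs succinate to bind.

First, I'll titrate protein against the promoter and an unrelated fragment of similar size. If both vanish or lodge in the wells without forming distinct bands, I'll suspect aggregation.

Second, I'll do the accounting, which is essential. I'll load equal probe, scan the wells too, and measure free DNA (F), discrete complex (C), well signal (W) and smear. Each gets divided by the DNA-only lane's total, because a lane's own total would hide anything left in the tube. The missing share is 1 − F − C − W − smear.

Third, I'll see what falls as F rises. If it's C, release is plausible. If C stays put while W or the missing share drops, solubilization is the likelier story.

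Fourth, I'll prepare protein alone and protein with DNA, each with and without succinate, and repeat with the variant. I'll look for haze and pellets, and compare supernatant signal before and after spinning, since dilute aggregates can be invisible.

Fifth, I'll get the actual number by microscale thermophoresis on spun samples. That needs full replicate titrations with no ligand, saturating succinate and an analogue confirmed not to bind. If much material pellets, my nominal concentrations are wrong, and I'll use less protein or adjust salt or detergent.

Sixth, I'll divide Kd with succinate by Kd without it. The draft's claim stays only if the increase clearly exceeds replicate uncertainty and whatever the analogue does.

Evidence on how often this artifact occurs is thin, so these checks must decide our case. Even with unchanged affinity, succinate could still regulate through other sites or partner proteins in cells.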